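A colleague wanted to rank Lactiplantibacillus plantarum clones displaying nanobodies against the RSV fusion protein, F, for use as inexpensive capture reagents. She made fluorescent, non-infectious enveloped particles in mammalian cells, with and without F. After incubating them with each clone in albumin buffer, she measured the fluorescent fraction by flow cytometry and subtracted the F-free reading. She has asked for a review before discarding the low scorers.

Keep the clones for now. The subtraction assumes that both particle types adhere equally apart from nanobody binding. Yet particles without their envelope protein can cling to lactobacilli more strongly, so good clones may have been charged for background they never had. The likely culprits are bacterial lectins recognizing mammalian glycoproteins, and extra albumin would not compete with those.

The most useful change is to repeat the binding in PBS, 2% BSA and 50 mM methyl-α-D-mannopyranoside, controls included. This competing sugar can shrink the blank severalfold without weakening nanobody capture, although it is unsuitable for any binder that recognizes mannose.

She should also add an empty-vector strain, match the particle doses, and test both stocks on every strain. Each clone's score is its percentage positive with F-bearing particles minus the corresponding empty-vector percentage.

The approach has not been established for this species or these particles. Running the first plate with and without sugar will show whether F-free binding drops while capture survives. If the blank stays high, she should vary the concentration or try another sugar.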